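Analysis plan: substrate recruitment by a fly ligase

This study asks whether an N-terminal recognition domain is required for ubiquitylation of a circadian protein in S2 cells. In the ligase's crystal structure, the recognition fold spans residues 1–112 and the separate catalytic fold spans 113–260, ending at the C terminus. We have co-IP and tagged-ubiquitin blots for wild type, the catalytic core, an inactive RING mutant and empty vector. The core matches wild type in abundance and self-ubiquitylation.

A core construct can exaggerate a domain's importance when it also loses a linker that helps bind substrate. Here the folds directly adjoin, so the core lacks only the recognition domain and carries no damaged remnant. We will therefore compare core and wild type as usual, without further constructs.

Binding and ubiquitylation will be scored separately against the controls. Loss of both, given normal abundance and self-ubiquitylation, will support a requirement for the domain. Retention will indicate dispensability. Conclusions will apply to this substrate at these expression levels.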